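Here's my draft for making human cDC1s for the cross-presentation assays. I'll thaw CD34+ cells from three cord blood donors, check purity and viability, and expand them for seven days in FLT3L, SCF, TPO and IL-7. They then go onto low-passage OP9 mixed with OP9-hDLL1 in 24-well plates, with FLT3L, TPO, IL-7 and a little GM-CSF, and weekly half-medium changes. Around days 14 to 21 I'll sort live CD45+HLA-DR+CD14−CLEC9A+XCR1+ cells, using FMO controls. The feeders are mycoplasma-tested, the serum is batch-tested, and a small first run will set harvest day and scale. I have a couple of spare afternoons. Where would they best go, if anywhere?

Cell number is the likeliest constraint, so consider the scale. Starting from 100,000 CD34+ cells, a tenfold expansion gives a million progenitors. If differentiation and sorting return just one cDC1 per ten plated, you have 100,000, enough for ten to twenty small assay wells. Those figures are only illustrative, and the true yield could differ severalfold between donors. However, your small first run measures exactly that, and no afternoon of preparation would estimate it better.

The signals look sensibly balanced. FLT3L drives the lineage, DLL1 favours cDC1s over plasmacytoid cells, and mixing in plain OP9 moderates the Notch dose. Excess GM-CSF could favour monocyte-derived cells, but you are using little, and your gate excludes CD14 while requiring both CLEC9A and XCR1. Weekly half changes will let cytokine levels dip, although this matters mostly in crowded wells, and the first run will reflect whatever it costs in yield.

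The feeders have to last two to three weeks, which is reasonable for low-passage OP9 in tested serum, and mycoplasma is already covered. At harvest they may be abundant beside your target cells, but mouse stroma will not pass a human CD45 gate followed by three more positive markers. Even if cDC1s are only a few percent of the events, a few million cells take well under an hour to sort. XCR1 staining can be dim, which is what the FMO controls are there to handle.

Three donors will not resolve subtle differences between people, but they are enough to establish production and compare conditions within each donor. You could spend the time titrating feeder ratios or cytokines, yet setting that up in an afternoon commits you to three or four weeks of culture and uses scarce cord blood cells, all to improve a yield that may already be sufficient. Extra phenotyping would likewise add little to such a specific gate.

I would leave the draft as it is, start the small run, and keep both afternoons for something else.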